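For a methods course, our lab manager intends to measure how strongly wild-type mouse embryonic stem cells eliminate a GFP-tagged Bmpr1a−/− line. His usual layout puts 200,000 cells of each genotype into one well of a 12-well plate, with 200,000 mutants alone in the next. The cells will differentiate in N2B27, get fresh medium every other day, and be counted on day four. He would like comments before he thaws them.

The most important revision is to plate far fewer cells. Elimination of Bmpr1a−/− cells is effective in sparse cultures and fades as density rises, so this layout could show little competition. The control also holds only half as many cells as the mixture. Results on density are mixed across laboratories, so he should verify the trend as follows.

1. Make the default 40,000 cells of each genotype, with monocultures of 80,000. This works, although the best density and the lower limit are unsettled.
2. Include totals of 40,000, 160,000 and 320,000 as well. Give every density triplicate 1:1 mixtures and matched monocultures for each counting day.
3. Renew the N2B27 daily in all wells.
4. Count both genotypes on days three and four, as competition does not appear earlier.
5. Divide final mutant number by seeded mutant number. Then divide this expansion in the mixture by that in its matched monoculture. Ratios below one indicate elimination.

Why crowding protects the mutants is less certain. The stress-response factor ATF4 protects losers, proline represses it, and leaving proline out of the medium prevents elimination. Crowded wells may therefore run short of proline, but that link has not been established. They could instead accumulate signals that support losers or delay differentiation. The density series cannot separate these explanations, and seeding lower helps under either. He should not add proline to force the result, since an extra 0.5 mM kills cells even in wild-type monocultures.

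If the ratio stays near one everywhere, he should check differentiation, the medium and a known loser before saying that this line escapes. If it stays low or falls with density, he can keep any density that works. If it rises, he should run the course at a lower density where monocultures remain healthy.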